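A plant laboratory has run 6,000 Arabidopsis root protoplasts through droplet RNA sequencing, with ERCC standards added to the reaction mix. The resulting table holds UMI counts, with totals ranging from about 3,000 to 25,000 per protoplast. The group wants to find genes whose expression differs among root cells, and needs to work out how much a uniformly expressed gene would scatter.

The eightfold spread in totals matters, because depth alone adds μ²var(N)/mean(N)² to the variance of a gene with mean count μ. We therefore condition on N_i, the total in protoplast i, counting only plant transcripts.

Suppose a gene makes up a fixed, small share p of every cell's RNA. Molecules are captured roughly independently, and UMIs collapse PCR copies, so its count k_i is approximately Poisson(N_i p). The fraction X_i = k_i/N_i then has variance p/N_i.

Weighting squared deviations by N_i cancels depth. Across n cells, estimate p by M = Σk_i/ΣN_i and form V = ΣN_i(X_i − M)²/(n − 1), whose expectation is also p. The technical baseline is thus V = M. Rank genes by V/M, setting a false discovery cutoff from repeated Poisson(N_i M) simulations.

The ERCCs stay out because they can scatter far more than endogenous transcripts, so a curve fitted to them could hide variable genes. Fitting the root genes would absorb biology instead.

Laboratories differ on how well this model holds. Confirm on logarithmic axes that your weakly expressed genes follow V = M.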